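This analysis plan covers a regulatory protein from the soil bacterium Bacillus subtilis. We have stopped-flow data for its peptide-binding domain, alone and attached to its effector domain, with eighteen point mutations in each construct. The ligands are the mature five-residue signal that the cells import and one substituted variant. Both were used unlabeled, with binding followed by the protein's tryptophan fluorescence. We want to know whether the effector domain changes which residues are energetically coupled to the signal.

When a short labeled peptide stands in for a larger partner, its couplings may depend on where it was cut or where the dye sits, and a longer version is needed before crediting a neighboring domain. Here the five residues are the entire natural signal and carry no dye. There are no missing flanks to restore, so we will compare the constructs directly with the existing data.

1. We will inspect the traces for multiple phases and calculate Kd = koff/kon, pairing rates that belong to the same conformation. The report will identify the phases used.

2. For every mutation in each construct, we will assemble four dissociation constants: Kw for the wild-type pair, Kp for the protein mutant, Kl for the peptide variant, and Kpl for both changes together.

3. We will calculate coupling as RT ln[(Kp × Kl)/(Kw × Kpl)]. Because sign conventions differ, we will state that a negative value means the two changes weaken binding more than additively.

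4. At each residue, we will subtract the isolated domain's coupling from that of the two-domain construct. For independent measurements, the error of this difference is the square root of the sum of the two squared errors.

5. We will repeat several complete cycles to establish our precision. Even careful kinetics leaves about 0.1 kcal/mol of scatter per coupling, so differences below roughly 0.2–0.3 kcal/mol will not be interpreted.

6. We will map the reproducible differences onto the structure and report them as effects of the effector domain on coupling to the substituted position of the natural signal. If none exceeds the uncertainty, we will conclude that no change was detected at the residues tested.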